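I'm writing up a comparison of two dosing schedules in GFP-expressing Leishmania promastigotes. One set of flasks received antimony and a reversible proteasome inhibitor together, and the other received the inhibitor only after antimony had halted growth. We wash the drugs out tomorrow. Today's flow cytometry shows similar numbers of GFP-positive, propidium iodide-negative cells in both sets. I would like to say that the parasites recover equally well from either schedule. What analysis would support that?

That claim needs a regrowth measurement, so keep the flasks. Your gate counts cells with intact membranes and leftover GFP. Quiescent cells can pass it and never divide again, even when the inhibitor is reversible, so schedules that stain alike can recover very differently.

Set a deadline now, such as three weeks after washout. Wash each independently treated flask separately, along with antimony-only controls, and record absolute viable counts. Look weekly for motile, multiplying cells, and passage each positive culture to confirm it.

For each schedule, divide the flasks regrown by the flasks started and give an exact binomial interval. Compare those fractions, with an interval for their difference. With only three or four flasks per schedule the intervals will be wide, so you will need more independent cultures before claiming equal recovery.

Check that the controls regrow, because otherwise you cannot blame failures on the inhibitor. Hold negative flasks for a few more weeks to catch slow recovery, and describe them as showing no regrowth by the stated day.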